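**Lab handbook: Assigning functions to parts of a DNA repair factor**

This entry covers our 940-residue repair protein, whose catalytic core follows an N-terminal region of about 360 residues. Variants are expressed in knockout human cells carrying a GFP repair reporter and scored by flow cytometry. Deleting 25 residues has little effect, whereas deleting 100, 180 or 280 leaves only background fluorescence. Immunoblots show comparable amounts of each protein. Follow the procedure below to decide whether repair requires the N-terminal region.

1. **Draw the existing cuts on a structural prediction and a homolog alignment.** Any cut inside a folded region leaves material that might misfold, misdirect the protein or obstruct the core. Nested cuts can share this fault, so they do not confirm one another. Blots cannot settle the matter because they report only size and amount.

2. **Build the core with none of the region attached.** This is the decisive step, because a protein inactivated by partial removal can work again after full removal. Delete through residues 345, 360 and 375 to allow for boundary error. There is little evidence on how common recovery is, so always check directly.

3. **Build the N-terminal region without the core.** This shows what each part can do unaided.

4. **Collect enough cells to distinguish weak repair from none.** A core with a tenth or a fifth of normal activity would change the conclusion. Using GFP-positive fractions, calculate 100 × (variant − empty vector)/(wild type − empty vector), and graph it by endpoint to expose any rebound.

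5. **Keep variants with poor nuclear localization in the assay.** A largely misplaced protein can still supply measurable function.

6. **Retest any rebound with separately isolated clones.** A plasmid mix-up could otherwise pass for recovery.

7. **Coexpress inactive variants with wild type.** Reduced repair suggests a dominant-negative product. Unchanged repair still allows that the leftover segment harms only the molecule carrying it.

8. **Match the claim to the constructs tested.** An active core means that the region is unnecessary for this reporter, though it may improve efficiency or matter in an animal. Failed partial deletions alone leave the question open. Several abundant but inactive cores support a requirement, especially if they retain partner binding.

9. **Pursue an apparent requirement with short alanine substitutions.** Changing conserved positions in the full-length protein is less likely to disturb its overall fold.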